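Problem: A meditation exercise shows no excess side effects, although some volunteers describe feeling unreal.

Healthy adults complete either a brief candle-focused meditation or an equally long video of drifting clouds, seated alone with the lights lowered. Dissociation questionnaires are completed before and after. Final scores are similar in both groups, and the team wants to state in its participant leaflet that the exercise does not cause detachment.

Likely cause: The cloud video may be inducing detachment too. Passive, solitary viewing in low light can increase depersonalization/derealization (DPDR) when trait dissociation is average or high, concealing a rise from meditation.

Check: Separate the DPDR items from the absorption items. Obtain trait scores on another day, fit a repeated measures model of condition × time × trait, and examine change within the video group at low, average and high trait values. If DPDR went up there, the similar final scores cannot justify the leaflet's claim.

Fix: Repeat the comparison with controls reading a neutral factual article, holding room, lighting and duration constant. Ask them to keep reading until told to stop. Take ratings at baseline and immediately afterward, since the feeling can pass within minutes. Use clouds only as an extra arm.

Limits: Readers may become absorbed, so a combined score can mislead. Reading is only lightly tested as a control, and its use with meditation is an extension. Confirm that your readers' DPDR holds steady.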